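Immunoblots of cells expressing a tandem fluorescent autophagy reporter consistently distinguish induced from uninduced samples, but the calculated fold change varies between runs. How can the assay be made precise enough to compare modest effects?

The likeliest cause is dividing by a faint uninduced band, where small background errors produce large swings in fold change. Instead, report the fraction processed in each lane: free fluorescent protein divided by the sum of free and uncleaved reporter. This also corrects for loading and largely for expression. Reanalyse existing unsaturated images this way first, comparing differences between conditions, as that may be enough.

If variation remains, run the same lysates on two separate blots. Disagreement points to detection or transfer, while agreement points to the cultures. Then tighten these steps:

1. Keep both bands in the linear range. Run a twofold dilution series, roughly 2.5 to 40 µg, and choose a load where both scale proportionally. Fluorescent secondaries are usually more reproducible than chemiluminescence. Use one background subtraction method throughout.

2. Standardise transfer. The roughly 27 kDa fragment passes through membranes more readily than the intact reporter, so use 0.2 µm membrane, fresh buffer and fixed settings. Heat samples identically, such as 70°C for ten minutes, because boiling can fragment red fluorescent proteins.

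3. Compare within a blot. Put every condition from one biological replicate on the same gel, vary lane order between runs, and include a single-use aliquot of one large induced reference lysate to track drift.

4. Control the cultures. Use a stable line with matched density, passage range and time since feeding. Choose an induction time before the response plateaus, and include an autophagy-deficient control to define background cleavage.

5. Replicate for the effect you need. Analyse independent experiments as pairs or blocks and report confidence intervals. For 80% power, you need about five experiments if the effect is twice the standard deviation of the paired differences, and about ten if it equals it.

If the blot is still too noisy, ratiometric flow cytometry of the same reporter often resolves smaller shifts. If accumulated basal fragment is masking the response, a HaloTag-LC3 pulse-chase is better because it measures only processing after labelling.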